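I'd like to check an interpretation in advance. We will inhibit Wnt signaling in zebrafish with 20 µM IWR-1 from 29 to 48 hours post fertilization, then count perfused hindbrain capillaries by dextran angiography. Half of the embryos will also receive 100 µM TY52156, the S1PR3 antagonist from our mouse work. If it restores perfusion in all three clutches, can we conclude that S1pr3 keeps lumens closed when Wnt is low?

Your argument passes from a drug to a receptor by way of a name that the drug acquired in mammals. Such names can be unreliable in other animals, where receptor structure and drug access may differ. A convincing effect then gets attached to the wrong protein, and replication only repeats the mistake.

That is probably what would happen here. In zebrafish embryos, 100 µM TY52156 acts selectively on S1pr1 among the receptors tested. You couldn't have deduced that switch, which is unexplained and rests on phenotypes without binding measurements. It does fit your tissue, as these capillaries express s1pr1 and s1pr5a but very little s1pr3b. Restored perfusion would therefore point to S1pr1. Agreement from 50 µM VPC23019 wouldn't identify the subtype, because it appears to block at least four.

Before naming a receptor, overexpress s1pr1, s1pr2, s1pr3a and s1pr5a individually by injecting mRNA at the one-cell stage. Bathe the embryos in your drug or vehicle from 5.5 to 24 hours, and see which defects become less frequent. Only the s1pr1 group should improve. Then knock out s1pr1 by transient CRISPR under IWR-1, expecting a partial recovery of lumens.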